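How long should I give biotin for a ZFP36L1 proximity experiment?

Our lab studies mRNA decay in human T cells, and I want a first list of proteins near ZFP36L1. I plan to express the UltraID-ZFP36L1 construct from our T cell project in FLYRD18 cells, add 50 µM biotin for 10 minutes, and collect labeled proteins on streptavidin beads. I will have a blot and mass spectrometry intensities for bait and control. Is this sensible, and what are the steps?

Best answer: Yes, keep your 10-minute pulse.

The setting where that pulse gives no clear labeling is activated, transduced and expanded primary human T cells. For those, the starting recipe is 500 µM biotin for 16 hours. Your construct comes from a T cell project, but you are putting it into FLYRD18 cells, where the standard pulse works with this very bait. An overnight incubation would give up time resolution for no good reason.

1. Prepare cells expressing UltraID-ZFP36L1 and parallel cells expressing UltraID-GFP. The GFP fusion gives more specific bands than free UltraID, making it the better control.
2. Confirm expression of both fusions by immunoblot. If either is missing, fix the construct or its delivery first, since biotin cannot replace enzyme.
3. Set aside cultures of each that will receive solvent alone. These reveal any labeling from biotin already in the medium. Include unmodified cells to show the naturally biotinylated proteins.
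4. Add 50 µM biotin for 10 minutes at 37°C. If your stock is in DMSO, give every culture the same final DMSO concentration.
5. Chill the cells promptly, wash them thoroughly in cold PBS, and lyse them. Washing removes free biotin that would compete for the beads.
6. Run equal amounts of lysate on a streptavidin blot. Look for signal clearly above both the solvent-only cultures and the unmodified cells.
7. Enrich the remaining lysate on streptavidin beads, wash, digest and submit for mass spectrometry. Use independent replicates, and rank proteins by enrichment over UltraID-GFP.

Your list will describe proteins near ZFP36L1 in FLYRD18 cells, which need not all bind it directly. Go ahead with 50 µM for 10 minutes.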